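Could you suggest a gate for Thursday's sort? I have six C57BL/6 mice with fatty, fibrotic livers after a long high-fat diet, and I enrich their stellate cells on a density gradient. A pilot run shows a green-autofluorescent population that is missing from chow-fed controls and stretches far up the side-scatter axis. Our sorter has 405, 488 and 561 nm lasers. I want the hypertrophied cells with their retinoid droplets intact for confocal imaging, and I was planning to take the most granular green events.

Cap side scatter and collect the medium band instead. The most granular green cells mostly emerge opaque, with fluorescence throughout the cytoplasm and no discrete droplets, yet they still pass a fluorescence purity check. Plot logarithmic green fluorescence against linear side scatter, preferably from your 561 nm laser, because a logarithmic axis compresses the bands. Test-sort the medium and high bands, inspect them under the microscope, and put the ceiling where opaque cells begin to dominate. Expect only about half of the medium band to be intact, with wide variation between preparations.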